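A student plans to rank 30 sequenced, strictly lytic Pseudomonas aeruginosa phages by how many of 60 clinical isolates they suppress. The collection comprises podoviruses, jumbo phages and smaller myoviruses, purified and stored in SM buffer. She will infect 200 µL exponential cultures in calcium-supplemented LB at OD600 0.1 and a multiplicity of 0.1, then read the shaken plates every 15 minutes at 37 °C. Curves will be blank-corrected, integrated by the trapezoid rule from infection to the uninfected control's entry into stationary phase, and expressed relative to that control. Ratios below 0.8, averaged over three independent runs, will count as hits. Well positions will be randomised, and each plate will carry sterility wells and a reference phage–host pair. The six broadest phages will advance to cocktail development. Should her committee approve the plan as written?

Growth curves suit a question about suppression, provided the score treats the different phages comparably. Several possible objections are minor here. Calcium supports adsorption, purification limits carryover of pyocins from lysates, and a multiplicity of 0.1 makes killing without replication an unlikely source of hits. Pigments and clumping can distort Pseudomonas density readings, but comparing each isolate with its own control absorbs much of the variation between strains.

The integration window is more troubling. At this multiplicity, roughly nine cells in ten initially escape infection, so the culture declines only after further rounds of phage growth. Starting at an OD600 of 0.1 leaves roughly three to five doublings before stationary phase, which may take only a few hours. Fast podoviruses can complete several cycles and clear the well within that period. Jumbo phages generally have longer latent periods and often modest bursts, so their cultures may track the control for most of the window and decline only near or after its end.

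Integration compounds this disadvantage. A ratio below 0.8 requires losing a fifth of the whole area, which even a steep late collapse may not achieve. A slow phage could therefore suppress many isolates yet be scored as narrow. Stopping early does avoid penalising phages for resistant regrowth, and rapid killing is useful, but the stated goal is breadth. The reference pair would not expose this bias, and the shortlist could lose jumbo phages whose protection against DNA-targeting defences would be valuable in a cocktail.

I would ask the committee to approve the plan with one change. She should keep reading to a fixed endpoint of roughly 18 to 24 hours and count suppression in either the original window or a separately integrated later window. That retains early killers while crediting delayed ones. I am fairly confident that the current cutoff risks undercounting slow phages, though only the longer curves will show whether the top six change.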